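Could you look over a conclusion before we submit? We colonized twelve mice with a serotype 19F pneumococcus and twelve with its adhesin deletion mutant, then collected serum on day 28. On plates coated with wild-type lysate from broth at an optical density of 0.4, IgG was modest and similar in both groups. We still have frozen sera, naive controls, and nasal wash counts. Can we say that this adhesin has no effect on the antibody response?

Please retest those sera first. Colonizing bacteria grow as biofilms, and the antibodies they induce recognize broth lysate relatively poorly. Your groups could differ in exactly the antibodies that your plate misses.

1. Verify with crystal violet that your parent strain makes a substantial biofilm. Otherwise, add a strain that does, or you will gain little.
2. Grow a 1:100 dilution in Todd-Hewitt broth with 0.5% yeast extract in a stationary polystyrene dish for 24 hours at 37°C in 5% CO₂. Rinse twice with PBS and recover the attached cells.
3. Lyse these and fresh mid-log cells identically, match protein by BCA, and coat each at 2 µg/mL.
4. Run both groups and the naive controls on the same two wild-type coatings, titrating around 1:1,000.
5. Present both background-corrected signals and their ratio for each mouse, distrusting ratios with near-background denominators.

If a difference emerges, check whether the wash counts explain it. None may emerge, since even biofilm-defective mutants can induce normal responses. Support for this approach covers few strains, so your own comparison must decide.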